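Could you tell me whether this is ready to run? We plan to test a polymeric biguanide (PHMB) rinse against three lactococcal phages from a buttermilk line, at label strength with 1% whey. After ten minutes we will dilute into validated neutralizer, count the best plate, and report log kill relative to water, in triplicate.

Most reviewers would ask about organic soil, but your whey takes care of that.

My concern is that a single reading must stand for a number of individuals. If individuals merge, that reading comes out too small. Even statistical clustering suffers from this: it tends to underestimate how many variables neurons encode, probably because related ones are grouped as one. In your assay, a hundred phages stuck together would make one plaque, and you could approve a rinse that leaves them infectious.

PHMB can cause such clumping, and validating the neutralizer doesn't test for it. Add samples before dosing and at 2, 20 and 30 minutes, and calculate titers from consecutive tenfold dilutions instead of choosing a plate. Withhold the log figure if dilutions repeatedly disagree or titers rebound beyond the water control's scatter. If they are consistent, replace "log kill" with "reduction in plaque-forming units" until electron microscopy shows damaged particles.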